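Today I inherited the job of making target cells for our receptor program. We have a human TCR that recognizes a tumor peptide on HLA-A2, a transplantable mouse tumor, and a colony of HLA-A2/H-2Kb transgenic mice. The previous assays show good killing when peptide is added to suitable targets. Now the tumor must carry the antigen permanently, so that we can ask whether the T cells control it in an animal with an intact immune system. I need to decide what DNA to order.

My first thought is to coexpress the heavy chain and the whole antigen. That can fail even with a ubiquitin tag, perhaps through poor processing or loading in mouse cells. A single-chain trimer bypasses those steps, although it then tells me nothing about them.

The bigger decision is which trimer. Habit suggests mouse β2m for a mouse cell, plus Y84A or a Y84C disulfide trap. With this chimera, either version can leave perfectly good T cells completely unresponsive. I will start with human β2m, unchanged tyrosine 84 and H74L, counted on the mature chain. H74L is reported to stabilize peptide binding, but it might be dispensable. The contributions have not been separated, and the evidence is too slim to skip validating my epitope.

My reading frame will begin with the human β2m leader and run directly into the epitope. Next come 15 glycine-serine residues with no cysteine, mature human β2m and 20 more glycine-serine residues. Last is the membrane-anchored heavy chain, with A2 α1 and α2 and the Kb α3 that mouse CD8 binds. A twin construct gets an irrelevant peptide.

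At the bench, I will first confirm the T cells against pulsed cells expressing untethered heavy chain, adding IFN-γ beforehand if HLA is dim. Then I will stain the trimer lines for human β2m and pilot killing and cytokine assays on both. Some supernatant stays undiluted so that I do not lose a faint response. Should I get only background, I will change β2m species and groove substitutions one at a time and let specific recognition decide.

I also want a barely binding TCR tested on every line, because excess antigen could make anything look potent. Finally, I will grow engineered and parental tumors side by side in the transgenics, since rejection over human β2m is not inevitable.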